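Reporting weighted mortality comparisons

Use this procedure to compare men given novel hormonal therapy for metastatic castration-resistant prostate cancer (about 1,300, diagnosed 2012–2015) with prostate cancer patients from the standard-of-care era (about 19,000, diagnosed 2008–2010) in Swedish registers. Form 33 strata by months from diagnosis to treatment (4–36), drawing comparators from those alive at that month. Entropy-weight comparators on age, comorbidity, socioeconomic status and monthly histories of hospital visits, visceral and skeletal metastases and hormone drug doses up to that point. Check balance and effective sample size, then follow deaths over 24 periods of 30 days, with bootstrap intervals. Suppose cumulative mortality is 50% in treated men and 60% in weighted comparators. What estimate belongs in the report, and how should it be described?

Omitting tumour grade could leave one group with more aggressive disease. However, matching time since diagnosis, metastases, hospital visits and hormone use captures much of how grade affects prognosis. As a rough illustration, a residual 10-point imbalance in high-grade disease, carrying 20 points of extra mortality, would shift the result by 2 points. Erasing the difference would require an implausible 50-point imbalance.

Suitable comparators could also run short, since each stratum averages about 40 treated men and few of the 19,000 will resemble them. The balance and effective sample size checks address this. Even an effective sample of 500 would give a 95% interval of roughly ±5 points.

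Late in follow-up, some comparators could have received the new drugs. This should affect a minority and would tend to shrink the difference.

The report should give 10 percentage points lower cumulative mortality at 720 days (50% versus 60%, risk ratio 0.83), with the bootstrap interval. It is the estimated average effect of novel hormonal therapy among treated men starting 4–36 months after diagnosis, relative to earlier standard care. As an observational comparison, it assumes no substantial residual confounding or other survival improvement between the eras.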